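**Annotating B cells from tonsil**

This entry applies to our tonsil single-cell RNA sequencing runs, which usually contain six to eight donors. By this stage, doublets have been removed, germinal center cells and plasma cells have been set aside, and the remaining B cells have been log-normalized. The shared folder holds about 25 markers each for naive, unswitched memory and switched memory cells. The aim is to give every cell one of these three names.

The usual shortcut is to run `score_genes` and take the maximum, but this can give all three states the same name. Controls come from 25 expression bins, and the highest bin is too wide to match abundant markers. Each list is shifted by a different amount, even when the lists share no genes. Our default is therefore Adjusted Neighborhood Scoring.

1. **Combine the B cells from all donors.** Scoring donors individually changes the controls and exaggerates batch effects.
2. **Order all genes by mean log-normalized expression.** This places comparable genes side by side.
3. **Set c = 100 and discard markers among the top c/2 genes.** Too few genes lie above them to balance a control set. Extend the list or reduce c if few markers survive.
4. **For each signature, delete its genes from the ordering and average the gene means in every run of c consecutive genes.** Deleting them keeps the signature out of its own background.
5. **Pair each marker with the run whose average best matches its mean.** This is the essential step, because close matching removes the shift.
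6. **Calculate each cell's score as the mean over markers of (marker expression − mean control expression).** The three scores now have comparable baselines, so assign the highest.
7. **Confirm that each score averages near zero, and plot it within independently identified groups.** A signature that leads in all of them suggests a remaining offset.
8. **Where reference labels exist, fit ten-fold cross-validated logistic regression to the scores.** Balanced accuracy well above that of step 6 points to mismatched scales. Low accuracy from both points to weak signatures.
9. **Save the scores and record which cells were included.** Labels conceal transitions, and scores change with composition. A winning switched memory score does not by itself establish that such cells are present.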